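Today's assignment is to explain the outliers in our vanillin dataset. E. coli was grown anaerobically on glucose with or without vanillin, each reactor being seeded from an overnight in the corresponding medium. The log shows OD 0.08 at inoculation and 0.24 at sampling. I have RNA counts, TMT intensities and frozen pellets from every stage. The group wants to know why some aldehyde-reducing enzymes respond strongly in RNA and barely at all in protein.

Normally I would subtract RNA log ratios from protein log ratios and call the remainder regulation. That ignores protein left from the seed, which supplied a third of this biomass.

I cannot assume that the leftovers cancel. The vanillin seed may have detoxified its medium and quieted down, while the plain seed built up acetaldehyde and made more of these very enzymes. Separate overnights offer no protection, and an outlier list free of starvation genes would not reassure me.

The seed pellets therefore come first. I need each enzyme's level in the treated seed, T, and control seed, C, relative to steadily growing controls. For stable protein and a constant transcript ratio r, the prediction is [fT + (1 − f)r] / [fC + (1 − f)], with f = 1/3.

Next I will look for abundant control protein alongside scarce control message, and standardize RNA and protein log ratios separately because TMT compresses differences. Carryover remains a hypothesis until a longer exponential run brings the ratios together. Any gap that the seeds cannot explain stays on my list for regulation.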